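Putting a sample away does not necessarily stop it reacting. The F protein of respiratory syncytial virus spontaneously snaps into a second shape during a few days of refrigeration. An antibody to the first shape then finds almost nothing, although one recognising both shapes still binds. In general, delay favours the later form, and a second measurement can expose the change.

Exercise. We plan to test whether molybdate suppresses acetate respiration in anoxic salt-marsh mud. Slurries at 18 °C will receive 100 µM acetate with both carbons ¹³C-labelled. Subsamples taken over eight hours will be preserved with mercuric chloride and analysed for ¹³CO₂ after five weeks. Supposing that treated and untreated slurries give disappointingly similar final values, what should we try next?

Solution. Eight hours of experiment are followed by five weeks in which unfinished reactions could advance. Acetate is the earlier form here, and CO₂ the later. Cells that survive preservation could respire the acetate spared by molybdate, concealing real inhibition. Unlike refolding, this needs metabolism, so the question is whether the poison works.

In seagrass sediment, even about 4 mM mercuric chloride sometimes fails. For marsh mud that is only a suspicion, so test it before raising the molybdate dose. Add label to poisoned water from a live slurry, and compare vials read immediately with vials held five weeks. A rise calls for better fixation or shorter storage.

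Then repeat the incubation, immediately freezing an unpoisoned 2 ml aliquot at every time point, including zero, and measure its labelled acetate. A loss of 20 µM can explain at most 40 µM excess inorganic ¹³C. Exclude and report every vial containing more than twice its acetate loss, after allowing for measurement error.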